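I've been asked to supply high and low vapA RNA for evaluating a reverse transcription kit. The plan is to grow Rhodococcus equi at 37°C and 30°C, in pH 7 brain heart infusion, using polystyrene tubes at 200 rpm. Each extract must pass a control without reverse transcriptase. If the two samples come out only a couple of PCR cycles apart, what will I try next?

Everyone will suggest leftover DNA, but the control without enzyme would catch that.

What I'm taking on trust is a disposable that touches living cells throughout growth. Its specification covers a few properties, and cells can respond to the rest. Rat stem cells can grow happily while acquiring abnormal chromosome numbers in one supplier's version of a culture additive, possibly through impurities, though the stated purity matches another's. So healthy cultures won't clear my tubes. If they lift the low sample, the gap will close, and I'll fault a kit that is measuring correctly.

For vapA the direction is known, though the mechanism isn't. Some plastics turn it on at 30°C, enough to cut about eight cycles of separation to two. Ordering polypropylene instead would be a gamble, since it can do this too, and lots of one product disagree.

Before touching the kit, then, I'll regrow in glass. Better still, I'll write "glass" into the first request, starters included, with three independent cultures per temperature, begun at OD600 0.1. I'll look for roughly a hundredfold contrast. If we must use plastic, several tubes from each lot will first have to match glass at 30°C, at equal fill and shaking.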